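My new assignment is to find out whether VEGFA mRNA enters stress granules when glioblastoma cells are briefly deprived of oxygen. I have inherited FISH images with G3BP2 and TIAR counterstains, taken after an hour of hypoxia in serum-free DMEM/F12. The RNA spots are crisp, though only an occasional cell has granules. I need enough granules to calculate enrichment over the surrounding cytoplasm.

I could image more fields, but I might just collect unusual cells. DMEM/F12 carries roughly 0.5 mM pyruvate, which can keep hypoxic granules from appearing at all. I need fresh samples before I calculate anything.

I'll wash cells into high-glucose DMEM with glutamine, omitting pyruvate and serum, wait an hour, give an hour of hypoxia, and fix at once. This effect isn't widely confirmed, so parallel coverslips will stay in air or get 1 mM pyruvate back. Any enrichment I report will apply to the medium in which I measured it.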